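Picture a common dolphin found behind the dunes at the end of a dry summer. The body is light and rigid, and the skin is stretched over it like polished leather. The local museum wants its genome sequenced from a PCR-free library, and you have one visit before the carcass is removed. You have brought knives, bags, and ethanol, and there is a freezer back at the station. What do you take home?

Most people take the skin, and it usually rewards them with lots of pure DNA. Unfortunately, that DNA may be in tiny pieces, probably thanks to months of sunshine and weather. You would never know from the concentration, because breaking DNA does not change how much there is. The muscle, meanwhile, has dried under cover and can hold longer molecules.

Begin by scoring the body. One means just dead, two fresh, three moderately decomposed, four in advanced decomposition, and five mummified. Up to three, skin works well, frozen or in 96% ethanol. At four, expect fragmentation everywhere and plan for degraded-input libraries. Our animal is a five, and surprisingly, its muscle may be better than anything from a four.

Now comes the part to remember. Cut deep muscle from the back, below and behind the dorsal fin. Bag it, leave out the ethanol, and freeze it at −20 °C. Take several extractions' worth, because one piece may give a usable amount and its neighbour almost nothing. Take skin too, which at stages four and five belongs in ethanol. Blubber is your last resort.

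At the bench, give muscle about an hour and a half to digest, and leave skin overnight. Look at the fragments on a gel or by automated electrophoresis. Then ask separately whether the DNA is long enough, plentiful enough, and clean enough for your provider. Under about 20 ng/µL, absorbance ratios mislead, so never reject dilute muscle on those alone. Microbes have long DNA too, so establish the dolphin fraction with a shallow sequencing run.

Be modest in what you promise the museum. PacBio quality is unlikely, and even standard whole-genome requirements may be out of reach. The gains from cutting deeper and processing more tissue are reasoned expectations. The evidence overall is narrow, and not every lab sees this pattern, so test your two tissues against each other.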